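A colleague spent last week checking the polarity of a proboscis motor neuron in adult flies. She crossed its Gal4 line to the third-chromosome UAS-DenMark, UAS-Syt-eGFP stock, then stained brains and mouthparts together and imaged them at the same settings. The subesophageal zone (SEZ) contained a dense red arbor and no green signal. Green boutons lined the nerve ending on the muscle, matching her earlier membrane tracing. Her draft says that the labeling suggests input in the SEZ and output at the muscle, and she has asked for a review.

Match each marker to the traced anatomy first, because the assignment rests on that correspondence. Here DenMark occupies the central arbor and Syt-eGFP occupies the motor ending, so her reading is sound.

This stock calls for caution when green puncta in the SEZ are taken as evidence of local output. Limited qualitative observations suggest that it can stain that region regardless of the driver, and such a claim should wait for reporter-only flies. Her SEZ has no green signal, however, while the boutons show that the GFP staining worked. There is nothing in that region to misassign, and no reason to delay the draft for another cross.

She can finish the figure as usual. She should show both channels for the brain and the muscle with matching display settings, include a single optical section through the boutons, and place the membrane tracing beside them. The legend should give the genotype and the number of animals examined. Her sentence about central input and output at the muscle can stand as written.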